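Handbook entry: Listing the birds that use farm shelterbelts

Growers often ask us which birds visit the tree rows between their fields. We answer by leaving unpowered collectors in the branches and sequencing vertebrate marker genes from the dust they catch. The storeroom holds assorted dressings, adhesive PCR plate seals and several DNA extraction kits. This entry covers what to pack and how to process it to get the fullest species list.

1. Pack dry sterile cotton gauze. Greasy dressings look like better traps, but trapped DNA must also extract and amplify.
2. Extract with DNeasy Blood & Tissue. Expect roughly double the taxa that paraffin gauze gives, a lead that another kit can erase.
3. Leave the plate seals behind. They give off-target PCR bands that persist across kits and primers.
4. Check the pairing locally, because support for it is narrow and collector size or mounting may contribute. Hang equal-sized collectors together, assign kits randomly and count wild taxa on each.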